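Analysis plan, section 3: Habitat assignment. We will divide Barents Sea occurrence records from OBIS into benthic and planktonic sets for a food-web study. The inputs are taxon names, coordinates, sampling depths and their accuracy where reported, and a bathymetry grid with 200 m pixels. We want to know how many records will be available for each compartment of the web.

We will first exclude records reported below 500 m but located on that contour's shallow side, then compare remaining depths with their pixels, allowing for reported accuracy. In pooled northern European data, the contour check rejects very few, yet about half of records with a depth lie below their pixel's seafloor. Because results differ between labs, we will count bottom-dwelling and other taxa in a random sample before and after pixel filtering. Failing records will be flagged, retained and withheld from both sets. Each check's loss will be reported separately.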